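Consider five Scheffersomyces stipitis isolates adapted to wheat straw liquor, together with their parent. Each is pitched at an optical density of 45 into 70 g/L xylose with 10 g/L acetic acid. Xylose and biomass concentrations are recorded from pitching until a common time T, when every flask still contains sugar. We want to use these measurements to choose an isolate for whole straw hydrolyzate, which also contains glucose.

Approximate uptake as zero during an induction lag L, then r per unit biomass. With roughly constant biomass X and L below T, consumption is ΔS = rX(T − L), so

q = ΔS/(XT) = r(1 − L/T).

Xylose preculture pushes L toward zero, revealing only r. Glucose preculture retains L, as whole hydrolyzate does. An isolate with lower r but shorter L can therefore lose one comparison and win the other.

Reversal is thinly documented, so check by measuring q after both precultures, ranking each against the parent. If they disagree, favor the glucose-grown ranking here.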